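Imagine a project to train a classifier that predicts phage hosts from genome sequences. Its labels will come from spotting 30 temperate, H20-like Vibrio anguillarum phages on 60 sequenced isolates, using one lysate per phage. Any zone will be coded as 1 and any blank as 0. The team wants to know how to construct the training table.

Start from what generates a label. Phage p is grown on host h, and that lysate meets target t, giving y(p, h, t). The proposed table stores y(p, t), which is adequate only when h has no effect.

For these phages, changing h can multiply the number of positive targets severalfold. Stocks can disagree even with identical genomes, CsCl purification and hosts whose annotated restriction-modification systems match. Many zeros could thus have been ones with another lysate. If the host imparts something outside the sequence, which is the likeliest reading, a model given only phage and target genomes lacks a relevant input.

It follows that h must be varied and recorded. Grow every plaque-purified phage on two hosts, standardise to 10^8 PFU/mL, and spot 10 μL in triplicate. That gives 30 × 2 × 60 = 3,600 labels.

A zone does not establish infection, so add uninfected-lysate controls and a separate label for plaques on dilution.

Build the table with one row per phage, propagation host and target, and retain disagreements between stocks.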